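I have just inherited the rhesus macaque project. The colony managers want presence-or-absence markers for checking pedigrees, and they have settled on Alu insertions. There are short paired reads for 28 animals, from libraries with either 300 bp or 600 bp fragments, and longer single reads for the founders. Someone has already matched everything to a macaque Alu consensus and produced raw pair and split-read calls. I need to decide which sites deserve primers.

What could look like a new Alu without being one? Macaques have 7SL RNA genes and pseudogenes too, and their shared ancestry with Alu means their reads may match my consensus. Trimming around SINE/Alu annotations would never catch them, because they sit under srpRNA. I will pull out the 7SLRNA records and rule out everything within 200 bp.

Existing Alus are my other worry. A pair with an unusual span can land in one and point to a nonexistent insertion hundreds of bases off. That reach depends on the library, so I need different pads for my two preparations. I will take an upper percentile of each one's fragment lengths, exclude pair-only calls that close to an Alu, and insist on two fragments from either side.

The founders' long split reads locate junctions directly. If uniquely anchored, they can bypass the Alu pad, though never the 7SL exclusion.

I cannot assume these rough human widths suit macaques. Before ordering primers, I will graph call density by distance from each annotation, per evidence type, and extend the pads until it flattens.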